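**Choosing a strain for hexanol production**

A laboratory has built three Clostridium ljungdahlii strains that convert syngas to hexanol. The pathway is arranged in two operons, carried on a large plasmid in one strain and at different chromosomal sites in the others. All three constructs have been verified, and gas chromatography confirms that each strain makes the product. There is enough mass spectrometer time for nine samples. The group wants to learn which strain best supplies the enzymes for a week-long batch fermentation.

Pathway enzyme levels that match in early exponential growth can diverge by stationary phase. Expression from a plasmid may decline despite selection while that from an integrated copy holds or rises, opening a gap of perhaps twofold. The customary mid-exponential sample is reproducible, but it can come before the difference worth measuring. With nine samples, harvest each strain in triplicate as it enters stationary phase.

Begin with a pilot in the intended vessel, recording optical density, pH and products. Read each strain's plateau from its own curves, because a target density taken from bottles will not transfer to fermenters. In the main run, keep antibiotic exposure, as far as resistance allows, and the pH regime alike, since either can shift the comparison. Maintain the gas supply so that starvation does not create the plateau.

When growth levels off, and before density drops, withdraw 15–50 mL per culture, with larger volumes for lower densities. Chill, centrifuge at 4,000 × g for 10 minutes at 4 °C, and hold the pellets at −80 °C. Retain the liquid for product assays.

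Determine each enzyme against peptide standards as nanograms per microgram of soluble protein. Report both operon sums alongside the total, so that one operon cannot mask the other. A native carbon-fixation enzyme is a useful benchmark, although it too may change.

If more instrument time becomes available, add early exponential samples and calculate retention = late abundance / early abundance. Values well below one show fading, which one harvest cannot tell apart from steady weakness. Examine poorly expressing strains for plasmid loss or deletions.

Support for this timing is sparse and correlative, and the cause of the decline is unsettled. Always compare the ranking with final hexanol titers, which take precedence. Reassess any plasmid pathway after moving it into the chromosome.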